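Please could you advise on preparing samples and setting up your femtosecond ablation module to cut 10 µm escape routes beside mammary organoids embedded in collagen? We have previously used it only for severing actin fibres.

Treat each route as a small volume to clear with stacked scans, and expect to need a higher dose than for actin.

1. Embed organoids in 2 to 3 mg/ml collagen on #1.5 glass, ideally within 150 µm of the coverslip. Gel for 45 to 60 minutes at 37 °C, then culture under warm, buffered medium for about 24 hours before cutting. Channels in freshly set collagen can close as any laser bubbles collapse, probably because the gel is still weak. Your gels may need less time, so to cut sooner, first check that routes stay open in spare gel of that age.
2. Choose a water-immersion objective with good infrared transmission and NA around 0.8 to 1.1. Recalibrate targeting and measure power at the sample.
3. In spare gel at the same age and depth, step up from your actin setting until collagen clears without persistent bubbles. The threshold depends on repetition rate and optics.
4. Draw a rectangle 10 µm wide and 100 µm long. Start with 0.5 to 1 µm line spacing and 1 to 2 µm z steps over 10 µm, cutting the deepest plane first.
5. Stop 5 to 10 µm short of the organoid, then approach at the lowest effective power, checking damage with propidium iodide.
6. Once any bubbles have cleared, confirm dimensions by reflection or second-harmonic imaging, since bleached fluorescent collagen can mimic a channel.

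If bubbles persist, lower the power and add passes. If nothing clears, try shallower cuts and send us your objective and power readings. Include uncut organoids and nearby unconnected cuts to distinguish escape from an injury response.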